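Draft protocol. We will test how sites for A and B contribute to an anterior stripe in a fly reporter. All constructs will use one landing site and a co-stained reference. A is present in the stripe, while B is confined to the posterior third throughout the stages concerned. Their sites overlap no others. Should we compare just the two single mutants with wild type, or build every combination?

Comments. Position effects would be the usual concern, but the shared landing site covers them.

Removing parts singly can mislead if a retained part suppresses the rest, as when a spectrin fragment barely binds its partner until one more helix, probably masking the site, is removed. In enhancers, apparent activator sites may be restraining a repressor whose own sites look inert, and only the double mutant reveals it.

B could do that only in nuclei that contain it. It is never in this stripe, so mutating its sites cannot relieve any repression by B there. The singles suffice.

1. Build the wild type and both single mutants.
2. Stain them together and normalize to the reference.
3. Score the stripe and posterior separately, reporting A as a plausible activator if its mutant loses the stripe.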